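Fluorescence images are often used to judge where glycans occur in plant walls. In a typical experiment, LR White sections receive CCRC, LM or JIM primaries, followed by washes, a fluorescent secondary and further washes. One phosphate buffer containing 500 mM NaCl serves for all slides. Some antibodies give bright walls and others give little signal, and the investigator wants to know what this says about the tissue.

A wall lights up when a primary binds an accessible epitope, stays attached through the later steps, and is detected by a secondary. As a rough model:

Signal above background = accessible epitopes × fraction bound × fraction retained × detection efficiency.

1. Brightness reflects epitopes only if the other three factors are adequate and steady. Reading dim walls as scarce glycan silently assumes this.

2. Binding and retention depend on the antibody and its buffer. CCRC antibodies work at 500 mM NaCl, but LM and JIM antibodies can become inconsistent, probably because salt weakens their hold on the glycan.

3. Detection divides the panel along the same line, since CCRC primaries need anti-mouse secondary and the others need anti-rat. Poor retention and poor detection can therefore produce identical pictures.

4. Retention is at stake during every wash and the entire secondary incubation. Both must therefore use lower salt for LM and JIM slides. Prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L) for these, and with 500 mM (29.2 g/L) for separate CCRC slides. Matching the block and primary diluent is a reasonable extra precaution.

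5. To isolate the cause, vary salt alone on replicate adjacent sections. Include known positive tissue at both concentrations, along with no-primary controls to reveal any added background.

6. Specific signal that recovers at 100 mM shows that salt was limiting, so earlier labeling needs repeating. Positive tissue that fails in both buffers directs attention to the secondary and primary. A dim specimen beside a bright low-salt positive has few accessible epitopes, although the polymer may be masked or modified.

7. Comparisons require steady factors, so fix each antibody's buffer across samples and report it.

The underlying observation comes from a single laboratory working on Arabidopsis. Its size and mechanism are untested, some antibodies may tolerate high salt, and successful PBS or TBS protocols need no change.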